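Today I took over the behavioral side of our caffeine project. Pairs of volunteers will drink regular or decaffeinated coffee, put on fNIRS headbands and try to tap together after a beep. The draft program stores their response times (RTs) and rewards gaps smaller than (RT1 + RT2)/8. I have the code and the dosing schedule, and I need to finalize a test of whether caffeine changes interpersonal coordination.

Two alert people could collect these rewards just by reacting quickly, without attending to each other. I will make the window narrow gradually with speed: A = (exp(RT) − 1)/2.5 for RTs under 1.6 s, and A = RT thereafter, all in seconds. Rewards will require a raw gap below (A1 + A2)/8. Volunteers will hear that tapping quickly makes the game harder, but nothing about the calculation or threshold. Experience elsewhere is mixed, so I will pilot deliberate racing against deliberate coordination and tighten the fast end if racing pays equally well.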